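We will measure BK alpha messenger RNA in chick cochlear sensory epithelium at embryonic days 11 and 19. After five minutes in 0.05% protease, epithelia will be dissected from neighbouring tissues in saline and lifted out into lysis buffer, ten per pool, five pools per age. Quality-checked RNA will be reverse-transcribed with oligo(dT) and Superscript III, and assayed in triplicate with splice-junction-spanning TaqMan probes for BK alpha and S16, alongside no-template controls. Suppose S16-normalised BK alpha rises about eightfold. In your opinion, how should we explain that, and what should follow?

I first wonder whether all the template belongs to the epithelium, since damaged ganglion and other neighbours will shed RNA into the dish. Roughly, ten epithelia of tens of thousands of cells each should yield a microgram or so. If the neighbours spilled a whole microgram into 2 mL of saline and I carried over 10 μL, I would add 5 ng, about half a percent. To mimic an eightfold rise, that RNA would need to be over a thousand times richer in BK message than the younger epithelium, and appear mainly at day 19. Free RNA also faces ribonucleases, and oligo(dT) favours molecules that retain their tails, so I can dismiss this.

Genomic DNA could supply around a hundred thousand gene copies per pool, but junction-spanning probes should not detect the intron-containing gene. An S16 pseudogene could amplify, though a few copies per cell would compete with hundreds or more transcripts. No-template wells don't test this, but it cannot plausibly provide the three cycles that eightfold represents.

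Could the denominator be falling instead? Ribosomal protein messages may decline with differentiation, perhaps by up to twofold, which would alter the size of the rise but leave most of it. Handling is unlikely to add much, because five minutes in protease and a prompt dissection are short against typical message half-lives of hours.

I would therefore explain the result as a real developmental increase in BK alpha message relative to S16. Most hair cells are already born by day 11, so greater expression as they mature is the likeliest cause, although the assay cannot separate faster transcription from slower decay. I would follow with intermediate ages and a second reference gene, in situ hybridisation to identify the expressing cells, and immunolabelling and patch clamping to learn when the message becomes working channels.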